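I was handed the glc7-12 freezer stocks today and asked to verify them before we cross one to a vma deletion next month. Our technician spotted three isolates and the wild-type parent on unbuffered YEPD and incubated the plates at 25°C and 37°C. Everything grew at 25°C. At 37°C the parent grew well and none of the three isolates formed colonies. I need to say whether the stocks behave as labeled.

Is there any reason not to take these plates at face value? The planned vma cross reminds me that medium can matter. People grow vma mutants on YEPD buffered to pH 5, and on that medium glc7-12 and rsp5-1 single mutants grow at 37°C. The severe defect there shows up once the vma deletion is also present. If these had been pH 5 plates, they would have been a poor way to verify the allele.

These plates were unbuffered, though, so that suppression doesn't come into it. I should expect ordinary temperature sensitivity, and that is what I have. Growth at 25°C tells me that live cells were spotted. The parent's growth at 37°C tells me that the warm plate could support yeast. Failure of the isolates only at the higher temperature matches the label.

I'll record all three as temperature sensitive, write the medium and temperatures beside the photographs, and streak one from the 25°C plate for the cross. This check needs no extra plates.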